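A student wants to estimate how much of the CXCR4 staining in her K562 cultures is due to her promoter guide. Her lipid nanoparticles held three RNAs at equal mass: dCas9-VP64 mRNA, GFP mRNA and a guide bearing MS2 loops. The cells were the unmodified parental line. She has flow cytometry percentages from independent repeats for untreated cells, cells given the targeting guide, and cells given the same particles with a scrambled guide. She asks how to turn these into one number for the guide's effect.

A positive cell looks the same whatever switched its gene on, so the measured percentage combines baseline expression, effects of the treatment that need no targeting, and the effect of the guide. The calculation has to separate these.

1. Call the baseline percentage B. Untreated cells measure U = B.

2. Let N be the net change caused by the lipid, RNAs and expressed proteins without targeting. Cells given the scrambled guide measure S = B + N.

3. Let G be the further change caused by directing dCas9-VP64 to the promoter. Cells given the targeting guide measure P = B + N + G.

4. Provided both treatments have matching doses and delivery, subtraction gives G = P − S. Similar GFP signals support that assumption. Using P − U would wrongly credit N to the guide.

5. Ask whether the recipe needs changing before G is interpreted. This matters when a three-RNA mixture includes MS2-p65-HSF1 mRNA, as in the SAM system. At equal masses, that activator is in great excess and can turn on a promoter without targeting. N can then be large, and since G cannot exceed 100 − S, the guide has less room to show an effect. That mRNA would need its own titration against a scrambled guide.

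6. Check the actual cargo. Here the second mRNA encodes GFP, and the parental cells make no MS2-p65-HSF1. The loops on the guide are only binding sites and supply no activator. There is therefore no such excess to correct, and the existing data can be analysed as they stand.

7. For each of the n independent repeats, calculate d = P − S with the same gates. Average these differences. The usual 95% confidence interval is the mean ± t × SD/√n, where SD is their standard deviation and t has n − 1 degrees of freedom.

She should report that mean and interval in percentage points. An interval wholly above zero supports activation by her guide at this dose.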